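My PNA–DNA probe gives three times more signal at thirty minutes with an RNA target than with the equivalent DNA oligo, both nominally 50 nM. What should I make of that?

A threefold advantage for RNA is plausible and most likely reflects speed. DNA displaces DNA from PNA slowly, so at these concentrations it may be far from finished at thirty minutes. RNA generally binds PNA more tightly and can react ten or more times faster, depending on sequence and folding. However, one time point cannot separate rate from yield. I would check three things:

1. Follow both reactions to a plateau, allowing hours for the DNA. Matching plateaus indicate a real rate difference, and extending the toehold to ten bases should help the DNA.
2. Measure both stocks by A260 with their own extinction coefficients, since a concentration error could explain much of the gap.
3. Try tenfold more DNA. If a low plateau rises to match the RNA, suspect too little intact target or an unfavourable equilibrium. If it stays slow, check for a hairpin covering the toehold binding site.

Include a probe-only control, and calibrate with the same kind of nucleic acid as your samples.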